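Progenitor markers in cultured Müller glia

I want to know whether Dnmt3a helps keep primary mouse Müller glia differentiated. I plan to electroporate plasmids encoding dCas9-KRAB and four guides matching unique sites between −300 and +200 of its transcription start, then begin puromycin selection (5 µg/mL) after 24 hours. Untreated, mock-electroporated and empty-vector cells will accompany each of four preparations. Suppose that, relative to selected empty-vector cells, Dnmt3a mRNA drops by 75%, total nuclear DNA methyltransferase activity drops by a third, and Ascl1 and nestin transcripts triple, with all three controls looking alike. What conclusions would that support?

dCas9-KRAB represses transcription without cutting DNA, and guides between −300 and +200 cover the region where it generally works well. Their unique matches make silencing of an unrelated gene an unlikely explanation. A 75% fall in mRNA is a substantial knockdown, and the smaller fall in total methyltransferase activity fits it, because Dnmt1 and any Dnmt3b still contribute to that assay.

Müller glia respond to injury by inducing genes such as nestin, so electroporation and puromycin could conceivably raise progenitor markers by themselves. To explain this result, however, that stress would have to be greater in the guide-bearing cells, and the comparison is with empty-vector cells that underwent the same pulse and selection. Those cells also resemble the untreated and mock-electroporated cultures, so handling has not measurably moved these readouts and cannot account for a threefold rise.

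Provided the changes are consistent across the four preparations, the results support the conclusions that the knockdown worked, that Dnmt3a contributes appreciably to nuclear methyltransferase activity, and that it normally restrains Ascl1 and nestin expression, directly or indirectly. That is evidence that Dnmt3a helps maintain the differentiated state of cultured Müller glia, with its loss shifting them towards progenitor-like gene expression.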